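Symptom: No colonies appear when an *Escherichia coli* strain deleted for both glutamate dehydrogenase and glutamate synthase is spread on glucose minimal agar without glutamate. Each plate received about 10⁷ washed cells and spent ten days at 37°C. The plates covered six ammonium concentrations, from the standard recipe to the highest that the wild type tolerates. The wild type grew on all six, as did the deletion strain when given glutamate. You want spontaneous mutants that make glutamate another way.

Likely cause: Suitable mutants are too rare for the number of cells sampled, or no usable route exists.

Empty plates can mislead when a selection uses only the standard recipe. A substitute enzyme may need several times more substrate than the native pathway, so its mutants fail to form colonies until that concentration goes up. Your series already reaches the tolerance limit, however, and further ammonium would only inhibit growth. Scaling up is the right next move.

Remedy:

1. Grow several independent cultures with glutamate, so that each has its own chance of producing a mutant.
2. Wash the cells and spread roughly a hundred times as many in total, using extra plates. Choose a high ammonium level at which the controls grew well.
3. Incubate for ten days again, protecting the agar from drying, and restreak any colonies on the same medium.
4. If nothing appears, move to serial passage with limiting glutamate, which lets mutations accumulate in stages.

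When reporting a negative outcome, give the cell numbers and the ammonium range.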